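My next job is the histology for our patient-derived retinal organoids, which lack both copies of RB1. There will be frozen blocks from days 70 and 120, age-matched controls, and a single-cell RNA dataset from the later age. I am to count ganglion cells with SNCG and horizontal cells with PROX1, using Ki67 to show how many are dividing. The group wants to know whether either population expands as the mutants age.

My first concern is what those antibodies will label. Proliferating cone precursors express both SNCG and PROX1 in RB1-null organoids, including patient-derived ones. With Ki67 as the only partner stain, I would see an apparent neuronal expansion while the sequenced shares of those neurons shrank.

Could a second neuronal marker protect me? I can't rely on it, since the precursors can also transcribe GAP43 or ELAVL3. Position is only a hint, and a neighboring section cannot identify the cell I am looking at. I need a cone marker in that very cell.

I'll work in this order.

1. I'll remove doublets from the sequencing data, annotate clusters from many genes, and look up my staining markers in the proliferating cone cluster.

2. I'll try RXRγ as the cone stain. Correcting counts with it is unvalidated, so it must label our tumor-like cells and leave control ganglion and horizontal cells unlabeled. Otherwise I'll try CRX or OTX2.

3. I'll put DAPI, Ki67, the cone marker and either SNCG or PROX1 on every counting section, at both ages and in both genotypes.

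4. I'll follow each lineage-positive cell through a z-stack. Cone-negative cells go in a column for candidate neurons, and cone-positive cells get their own column. This is the step the answer depends on most.

5. I'll run a further panel containing VSX2, and flag cycling candidates that carry it as likely progenitors.

6. I'll report cells positive for both lineage and cone markers as a fraction of all lineage-positive cells, along with Ki67 in each class. I'll also estimate numbers per organoid, because a growing tumor dilutes percentages.

For the comparison of day 70 with day 120, I'll plot candidate neurons per organoid against controls, and give the cone-positive cells and likely progenitors their own graphs.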